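A coating that is complete when prepared may be displaced by the experiment itself. Chemists meet this when they deposit ionic liquids on thin carbon to measure wetting. At larger doses the liquid can push the carbon aside, and droplets end up on the support beneath. A check made beforehand cannot reveal this, so they inspect afterwards and exclude damaged regions.

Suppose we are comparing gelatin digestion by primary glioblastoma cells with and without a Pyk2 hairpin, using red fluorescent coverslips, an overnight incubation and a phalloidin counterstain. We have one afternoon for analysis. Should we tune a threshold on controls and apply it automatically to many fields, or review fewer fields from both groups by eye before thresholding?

Both routes rely on a film staying put under a changed load. Gelatin corresponds to the carbon, and pulling cells to the liquid. Controls resemble a low dose, whose harmlessness says little about a higher one. Glass exposed by force would be scored as digested, hiding or reversing any inhibition.

Take the second route. Pyk2 knockdown can make these cells tear gelatin that holds under controls, probably through increased tension. With labels concealed, compare raw gelatin and phalloidin images, and outline sharp gaps beside bright folds. Remove these regions from background estimation and the degradation mask, then apply one threshold. Divide digested area by the nuclei in the remaining regions, and report torn area and excluded cells for each group.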